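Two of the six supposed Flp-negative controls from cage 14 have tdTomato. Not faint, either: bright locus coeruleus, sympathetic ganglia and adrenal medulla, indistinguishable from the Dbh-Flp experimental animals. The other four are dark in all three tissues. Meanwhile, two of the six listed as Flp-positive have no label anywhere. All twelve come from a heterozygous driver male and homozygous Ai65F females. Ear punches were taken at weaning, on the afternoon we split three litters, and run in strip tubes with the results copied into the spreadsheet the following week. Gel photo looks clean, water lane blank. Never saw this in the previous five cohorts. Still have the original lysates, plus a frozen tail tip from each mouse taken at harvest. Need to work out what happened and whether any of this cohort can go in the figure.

This is almost certainly a sample or identity mix-up. Two unexpected positives and two unexpected negatives suggest reciprocal swaps, and the correct Dbh pattern argues against reporter leak or germline recombination. A reversed strip or transcription error is likeliest, followed by mice being misidentified when the litters were split.

First compare the gel photo with the tube order and spreadsheet, checking whether reversing one strip explains all four. Then run fresh tail DNA from all twelve beside the original lysates, blind to fluorescence. Test for Flp and Ai65F, with an internal amplification control, known positive and negative DNA, and water.

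If tails and lysates both match the fluorescence, the error was in PCR setup, loading or transcription. If only the tails match, the punches, lysate tubes or mice were swapped. If a tail still disagrees with its tissue, check harvest and slide labels and repeat with independent Dbh-Flp primers.

The cohort can go in the figure wherever the tail genotype is clear and traceable to the tissue. Assign groups by that genotype rather than by fluorescence, document the corrections, and exclude unresolved animals. If mice were swapped, verify any treatment records too, and regenotype surviving littermates before breeding them.

For future cohorts, mark one end of every strip, place the blank asymmetrically, and finish one litter before opening the next cage.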